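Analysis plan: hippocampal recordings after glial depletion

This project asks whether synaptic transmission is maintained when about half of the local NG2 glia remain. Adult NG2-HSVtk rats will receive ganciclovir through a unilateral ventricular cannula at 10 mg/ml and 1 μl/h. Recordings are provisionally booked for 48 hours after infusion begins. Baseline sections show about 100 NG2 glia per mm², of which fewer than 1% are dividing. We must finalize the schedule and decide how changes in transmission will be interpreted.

The 48-hour group will be treated as nearly completely ablated, so it cannot answer the question about half depletion. Although ganciclovir mainly kills dividing cells, NG2 glia divide to replace lost neighbors. Under continuous infusion, this appears to expose virtually all of them within two days. We will not adjust the forecast toward the low resting division rate.

1. We will calculate the daily dose as concentration × flow × 24. Here, 10 mg/ml × 1 μl/h × 24 gives 240 μg.

2. We will predict density as control density × surviving fraction. Fractions of about 0.15 at one day and under 0.01 at two give roughly 15 cells and less than one cell per mm².

3. To find half depletion, we will sample within the first day and pilot lower doses with early collection, allowing for wide variation between animals. Lowering the dose alone is insufficient, because even 0.5 mg/ml can remove nearly all the cells in a week.

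4. We will count cells positive for both NG2 and Olig2, since debris and pericytes also stain for NG2. Hemispheres will be analyzed separately because the infused side loses more. An increase in Olig2-positive, NG2-negative cells will be flagged as possible marker loss.

5. We will give BrdU during infusion to test recruitment into division, although labeling cannot prove that every killed cell divided. Drug-treated wild types, pericyte coverage and blood-brain barrier leakage will be used to assess specificity.

6. We will measure cytokines and viable neurons alongside the recordings. At the high dose, inflammation can begin within a day and most hippocampal neurons may be lost within two. Slower ablation can also kill neurons, so weaker transmission will not automatically be attributed to lost glial signaling.

Evidence for this timing is limited, and laboratories disagree. We will confirm it in our colony before recording and will not extend it to distant regions, systemic dosing or drug withdrawal.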